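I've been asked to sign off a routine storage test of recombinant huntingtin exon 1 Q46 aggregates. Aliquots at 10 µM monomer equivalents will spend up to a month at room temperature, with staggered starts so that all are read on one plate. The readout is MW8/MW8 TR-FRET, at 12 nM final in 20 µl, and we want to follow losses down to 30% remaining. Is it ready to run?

Day-to-day reader drift is the obvious objection, but a single plate disposes of it. What I notice is that we start dilute and then look for a decrease. That needs room beneath the starting signal, and an assay without a wash may offer little, probably because sparse antibody pairs must show up against all the unbound label.

This one has a floor of roughly 40 nM and a range of about two logs. The picomolar figures for MW8/MW8 come from washed electrochemiluminescence plates. Our freshest aliquot would probably read blank, and I'd spend a month collecting a flat line.

So it isn't ready. I'll start at 500 nM, which leaves 150 nM at 30% remaining. That means diluting tenfold in albumin and Tween-20 buffer, then adding 10 µl to 10 µl of mix with 3.3 ng MW8-terbium and 33 ng MW8-d2. Beforehand I'll run a twofold series to check that both concentrations lie in our proportional region.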